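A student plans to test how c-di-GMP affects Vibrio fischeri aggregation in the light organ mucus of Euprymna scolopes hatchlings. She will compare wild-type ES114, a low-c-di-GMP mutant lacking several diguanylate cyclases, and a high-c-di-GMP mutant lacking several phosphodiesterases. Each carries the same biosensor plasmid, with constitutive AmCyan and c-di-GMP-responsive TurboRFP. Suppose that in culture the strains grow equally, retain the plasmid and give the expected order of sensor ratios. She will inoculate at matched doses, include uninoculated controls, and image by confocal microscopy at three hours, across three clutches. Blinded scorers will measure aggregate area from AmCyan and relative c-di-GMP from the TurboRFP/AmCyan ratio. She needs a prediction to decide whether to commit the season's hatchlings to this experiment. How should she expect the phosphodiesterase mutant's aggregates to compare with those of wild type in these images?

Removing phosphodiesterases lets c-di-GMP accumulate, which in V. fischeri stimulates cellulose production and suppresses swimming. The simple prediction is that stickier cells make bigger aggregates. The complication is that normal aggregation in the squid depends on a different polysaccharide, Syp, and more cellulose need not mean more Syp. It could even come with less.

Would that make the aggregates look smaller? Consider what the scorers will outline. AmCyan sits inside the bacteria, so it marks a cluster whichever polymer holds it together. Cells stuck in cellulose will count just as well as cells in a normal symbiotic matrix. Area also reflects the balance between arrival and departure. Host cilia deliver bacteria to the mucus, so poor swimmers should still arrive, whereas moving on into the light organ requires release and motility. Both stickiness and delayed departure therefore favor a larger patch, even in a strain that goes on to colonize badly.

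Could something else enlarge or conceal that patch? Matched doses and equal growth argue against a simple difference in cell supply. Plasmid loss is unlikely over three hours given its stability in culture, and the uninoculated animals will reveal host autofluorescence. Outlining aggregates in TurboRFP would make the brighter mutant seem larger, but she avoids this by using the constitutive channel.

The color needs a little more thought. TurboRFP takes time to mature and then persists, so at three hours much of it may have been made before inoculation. The ratio will thus partly record history in culture, but more importantly, the mutant will arrive having made more foreign protein than wild type, and may keep making it. Does such a cell still aggregate normally? My argument for a larger patch assumed that the label was passive. Here reporter expression rises with the very signal being tested, so sharing a plasmid does not equalize its side effects. None of her culture checks measured aggregation in mucus.

I would expect larger aggregates from the mutant without its sensor, but I cannot promise them in these images. There is a real risk that the sensor disrupts this strain in particular, leaving small, diffuse groups that suggest the opposite conclusion. Blinded scorers would record that artifact just as faithfully.

Before committing the hatchlings, she should make a version of each strain carrying only constitutive GFP and plan to measure area in separate animals inoculated with those. Wherever the sensor version aggregates differently from its GFP counterpart, she should treat both its area and its ratio in the host as unreliable.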